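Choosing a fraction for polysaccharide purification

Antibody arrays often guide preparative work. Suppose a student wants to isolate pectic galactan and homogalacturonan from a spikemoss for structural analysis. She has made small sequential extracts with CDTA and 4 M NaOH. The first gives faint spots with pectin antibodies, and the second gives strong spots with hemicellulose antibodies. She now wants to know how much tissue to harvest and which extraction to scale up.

Scaling up CDTA to compensate for faint spots would probably send most of the extractable target to waste. Unlike most land plants examined, spikemosses yield their pectin epitopes principally to alkali, and the student has never looked for them there.

She should first apply LM5, LM6, JIM5 and LM19 to the NaOH extract. Loss of methyl esters is no reason to omit JIM5, which can recognize homogalacturonan even after 4 M NaOH. LM19 binds the unesterified polymer and covers cases where JIM5 responds poorly.

Next, she should calculate each antibody's alkali share, NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots from equivalent starting wall mass. A high share identifies NaOH as the fraction to pursue, provided the signal falls with increasing doses of the appropriate enzyme and survives buffer alone.

Harvest size requires sugar measurements on the original wall, both extracts and the residue, because antibody signals do not measure mass and much pectin may remain insoluble. The alkali fraction will also contain hemicelluloses, and it cannot reveal native esterification.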